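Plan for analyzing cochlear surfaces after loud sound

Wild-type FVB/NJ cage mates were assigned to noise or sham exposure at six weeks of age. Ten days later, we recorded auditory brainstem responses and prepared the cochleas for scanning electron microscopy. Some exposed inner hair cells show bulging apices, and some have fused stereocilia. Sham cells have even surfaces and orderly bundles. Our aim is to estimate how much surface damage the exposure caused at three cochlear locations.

A hasty report that dismissed the bulges as a quirk of this strain would understate the injury. Healthy FVB/NJ mice can indeed develop larger cuticular plates with small knobs, but this appears by around four months, and it distorts counts when such animals are judged against young ones. Here both groups were fixed before eight weeks of age, when normal plates are regular, as the sham images confirm. The ordinary comparison of exposed and sham ears is therefore sound.

We will code the images to hide exposure and view each of the three locations at a consistent angle. Sham cells will define the normal appearance. For every animal and location, we will divide the number of cells with bulging apices by the number inspected, and do the same separately for abnormal bundles. The exposed mean minus the sham mean will estimate the damage due to noise. Each fraction will also be plotted against response amplitude loss at that location's frequency. No older reference group or extra sectioning is needed to exclude aging.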